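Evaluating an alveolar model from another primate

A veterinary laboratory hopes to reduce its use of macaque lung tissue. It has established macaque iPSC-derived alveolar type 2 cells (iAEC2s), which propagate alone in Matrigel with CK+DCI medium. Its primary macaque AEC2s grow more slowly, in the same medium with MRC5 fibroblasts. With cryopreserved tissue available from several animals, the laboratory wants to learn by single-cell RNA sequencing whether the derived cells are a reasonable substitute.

The benchmark should use feeder-free iAEC2s. Putting both populations on fibroblasts appears to remove a variable, but human iAEC2s respond to MRC5 within a week: SFTPC and NKX2-1 fall, and some cells become KRT17-positive, KRT5-negative transitional cells. The model then looks less faithful than it is. Equal culture time can also mislead, because iAEC2s fill the matrix sooner and gain KRT8 and KRT17 as cultures age.

Evidence for this response is narrow even in human cells, and it may not carry over to macaques. The amounts and dates below are starting values from human culture.

1. Grow iAEC2s for one week with and without MRC5, measuring SFTPC and KRT17. Separately, time each population's growth and adjust the schedule so that both reach similar confluence on capture day.
2. At 21 days before capture, combine 5,000 sorted primary AEC2s and 50,000 fibroblasts per 24-well insert in 100 µL of 1:1 Matrigel and medium. Do not passage them.
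3. At 7 days before capture, plate iAEC2s alone in Matrigel droplets at 400 cells/µL. Control for format with inserts holding 10,000 iAEC2s in 100 µL of the 1:1 mixture.
4. Replace CK+DCI every other day, placing 500 µL beneath inserts.
5. On capture day, isolate uncultured AEC2s from the same animals to reveal what culture itself changes.
6. Sort viable cells, using a macaque-reactive EPCAM antibody to recover epithelium from cocultures. Avoid SFTPC reporter gates, which discard drifting cells.
7. Inspect clusters for low SFTPC with high KRT17, KRT8 and CLDN4. Calculate Pearson correlations over about 3,000 variable genes, and assess maturation within cell cycle phases.

This design matches medium, confluence and capture day. Feeders and culture duration remain unequal, so the report cannot assign every difference to cell origin.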